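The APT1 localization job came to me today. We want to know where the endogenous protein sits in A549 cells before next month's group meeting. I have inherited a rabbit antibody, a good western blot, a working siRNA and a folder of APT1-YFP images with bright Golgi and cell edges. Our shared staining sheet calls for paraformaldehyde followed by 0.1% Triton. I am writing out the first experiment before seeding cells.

My main concern is whether the antibody can reach its target. Endogenous APT1 can blot well and remain undetectable after Triton, probably because the epitope is concealed. Saponin is unlikely to uncover it, so I will build denaturing antigen retrieval into the first run.

I should also put the YFP pictures aside. That tag is about as large as APT1 and seems to produce the Golgi and surface distribution. Without it, I expect mostly mitochondria.

1. I will grow control and siRNA-treated cells on glass and fix them at 37°C for 20 minutes in 3% paraformaldehyde.
2. They get three PBS washes, 10 minutes in 50 mM ammonium chloride, and three further washes.
3. Where the sheet says Triton, I will use 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes, assuming room temperature.
4. The plate then goes to 95°C for 5 minutes, with enough buffer to cover every coverslip.
5. Once it cools, at least three PBS washes will clear the SDS.
6. I will block overnight at 4°C in PBS with 0.5% BSA.
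7. Primary and secondary antibodies get 30 minutes each at room temperature, with three washes after each. Separate coverslips will receive mouse anti-TOM20 or anti-GM130 alongside anti-APT1.

Experience in other labs is mixed, so I need my own evidence. A duplicate set of control and depleted cells will get 5 minutes of 0.1% Triton, and I will choose by loss of signal after knockdown. I will also look for detached cells, distorted organelles and damaged marker staining.

If the signal is mitochondrial, I will check that APT1 enriches with TOM20 in gradient-purified mitochondria depleted of tubulin and GM130. Equal protein loading will show enrichment, not the share of total APT1. I cannot rule out a cytosolic pool either, since hot SDS might wash it away.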